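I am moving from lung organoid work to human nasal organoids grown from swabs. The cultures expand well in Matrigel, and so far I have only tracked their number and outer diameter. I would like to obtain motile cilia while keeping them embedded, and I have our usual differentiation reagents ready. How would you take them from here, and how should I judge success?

Start tracking lumens, because size and number do not show readiness. Nasal organoids tend to expand as solid masses. With the immediate medium switch used for lung, they may barely beat, probably because cilia need an internal cavity to project into.

About ten days after passaging, note how many are hollow and how wide the cavities are. Then withdraw all growth factors and inhibitors for four days. Use Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, and renew it after two days. DAPT must wait too.

Check that both lumen measures have increased, then begin complete PneumaCult-ALI, containing its supplements, heparin and hydrocortisone, plus 10 µM DAPT. Feed every 48 hours. Within 6–10 days, the cavities should be lined with moving cilia visible at around 400×.

Judge success by the share of all organoids beating, backed by higher FOXJ1 and SNTN expression than in expanding cultures. Evidence for the withdrawal period is thin and reports conflict, so run your lung schedule alongside it and compare.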